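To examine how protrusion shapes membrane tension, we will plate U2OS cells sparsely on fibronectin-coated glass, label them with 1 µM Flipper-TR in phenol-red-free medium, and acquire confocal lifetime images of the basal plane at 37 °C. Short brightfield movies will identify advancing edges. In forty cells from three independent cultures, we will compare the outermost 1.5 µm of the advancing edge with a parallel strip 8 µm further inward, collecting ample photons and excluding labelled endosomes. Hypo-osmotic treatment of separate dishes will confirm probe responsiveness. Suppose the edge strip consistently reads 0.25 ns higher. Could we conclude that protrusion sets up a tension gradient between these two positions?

I have two steps to justify: from lifetime to tension, and from tension to protrusion as its cause. The measurement itself seems sound. With ample photons, 0.25 ns is resolvable, pairing within cells removes much of the variation between them, and excluding endosomes removes an obvious source of short lifetimes in the inner strip.

Flipper-TR, though, senses lipid packing, which depends on composition as well as tension. The hypo-osmotic control shows me that lifetime responds when a membrane is stretched. It cannot tell me whether two regions would have equal lifetimes at equal tension. An advancing edge has distinctive lipid turnover, trafficking and adhesions, and composition can shift this probe by considerably more than 0.25 ns.

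Am I even comparing the same membrane? A lamellipodium is roughly 200 nm thick, well within a confocal section, so the outer strip includes both upper and lower membranes. Eight micrometres inward, the cell may be thick enough that I mostly collect the adherent lower one. A packing difference between those surfaces could then appear as a gradient along the cell, and would repeat in all forty cells.

A real tension gradient is plausible, because cytoskeletal attachments resist membrane flow. But I have selected only advancing edges, so I cannot tell whether a stationary edge would read just as high. That gap directly undermines the causal claim.

I would use the brightfield movies to make the same comparison at stationary edges of similar shape, ideally following the same edges as they advance and pause. A difference that tracks advance would link the signal to protrusion, although calling it tension would still need independent mechanical evidence. As planned, the risk of mistaking an ordinary property of cell edges for protrusion-driven tension is substantial, so I would report only a higher Flipper-TR lifetime at the edge.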